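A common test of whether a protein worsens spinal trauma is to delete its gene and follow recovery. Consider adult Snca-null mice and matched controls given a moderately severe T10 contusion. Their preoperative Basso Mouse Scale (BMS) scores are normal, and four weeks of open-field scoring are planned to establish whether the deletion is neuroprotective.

In this genotype, the curves may rank the groups backwards. Null mice can trail by roughly two points with better axon survival and ordinary activity levels. The likely explanation is that an injured cord relies more heavily on dopamine, revealing a weakness that intact animals, including shams, conceal.

The remedy is to stimulate the receptors directly. At one and two weeks, score both genotypes, give the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and have the same blinded observers score again 15 minutes later. Compare individual changes and the proportions reaching plantar stepping (BMS 4 or above), ideally against randomized vehicle groups. Measure movement time over 10 minutes on and off drug.

Brief improvement in null mice alone, without greater activity, points to preserved but underdriven circuits. Similar improvement in both groups suggests general facilitation, while no response is inconclusive. This interpretation has limited support, so check whether equally impaired controls also respond.

Recovery curves should contain only drug-free scores. Protection itself is assessed from axon and neuron counts within about 600 µm of the epicentre, separated by sex.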